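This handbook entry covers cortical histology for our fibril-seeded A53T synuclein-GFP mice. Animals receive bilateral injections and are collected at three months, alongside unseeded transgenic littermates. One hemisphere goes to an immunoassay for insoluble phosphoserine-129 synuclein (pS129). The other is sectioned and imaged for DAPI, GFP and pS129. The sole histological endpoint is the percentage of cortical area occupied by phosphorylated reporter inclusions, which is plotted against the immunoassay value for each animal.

Requiring both GFP and pS129 causes trouble when the aim is to count all inclusions or the deaths associated with them, because the few pS129-negative inclusions often lie in pyknotic cells. Here the endpoint is phosphorylated material itself. Negative inclusions fall outside it by definition, so use ordinary double-positive segmentation.

1. Take sections at regular intervals from a random start, covering the cortical region used for the immunoassay. Pathology is uneven, and choosing striking sections would inflate the burden.
2. Stain seeded and unseeded tissue together, and include a section without primary antibody. These controls reveal baseline labeling and nonspecific binding of the secondary antibody.
3. Code the slides and image them with fixed settings, avoiding saturation. This keeps areas comparable and prevents expectations from influencing the analysis.
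4. Outline the cortex using DAPI, excluding folds and tears. An anatomical boundary keeps the denominator independent of the amount of pathology.
5. Set size and intensity thresholds for both channels on the unseeded littermates. Diffuse somatic reporter and normal presynaptic puncta should not pass. Apply no roundness filter, since real inclusions can be flame-shaped.
6. Intersect the GFP and pS129 masks, and inspect a sample of overlays. GFP establishes that the material contains the reporter, while pS129 establishes the modification being measured.
7. Sum the double-positive area for each mouse, divide by its total sampled cortical area, and multiply by 100. Include all cell types, because the homogenate also pools neurons and glia.
8. Plot one point per mouse against its immunoassay value, since the animal is the independent unit. Label the axis as pS129-positive reporter inclusion area so that readers know exactly what was measured.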